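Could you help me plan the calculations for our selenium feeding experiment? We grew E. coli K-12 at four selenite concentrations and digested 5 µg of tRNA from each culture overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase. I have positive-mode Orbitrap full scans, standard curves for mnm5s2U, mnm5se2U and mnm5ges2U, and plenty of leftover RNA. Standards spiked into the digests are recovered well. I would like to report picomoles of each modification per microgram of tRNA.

Reading the three nucleoside peaks off your curves could make all three amounts too low. This digestion can also leave each modification in a resistant dinucleotide with the neighboring uridine, or release it as an unidentified product 154 Da heavier than the nucleoside. Long incubation reduces the dinucleotide to a few percent, but its cleavage apparently generates the heavier product too. Your spikes cannot reveal this, because they never had to be cut out of RNA.

First, extract all of these [M+H]+ ions.

| Target | Free | +154 product | Dinucleotide |
|---|---|---|---|
| mnm5s2U | 304.096 | about 458.1 | 610.121 |
| mnm5se2U | 352.041 | about 506.0 | 658.066 |
| mnm5ges2U | 440.221 | about 594.2 | 746.247 |

Search the entire run, since the forms may elute apart. Only the nominal +154 shift is known, so begin at ±0.2 and tighten around the mass you measure. Accept a candidate if it has the right isotope pattern, gives modified-base fragments and is absent from an enzyme-only blank.

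Next, divide each form's area by its own response factor and add the three amounts. Your curves calibrate only the free forms, so a total that assumes equal responses must be labeled semiquantitative.

Then digest leftover RNA at several enzyme doses and times. The total should hold steady as the forms redistribute. Ideally, also digest a known amount of an oligonucleotide carrying the modification.

If the extra forms prove negligible, use your curves as planned. If they are substantial and you cannot calibrate them, validate another digestion, give the free nucleoside as a lower bound, or report detection only. Do not apply a fixed correction. The evidence for the heavier product is qualitative and limited to one laboratory's negative-mode work, so your own files must show how much it matters.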